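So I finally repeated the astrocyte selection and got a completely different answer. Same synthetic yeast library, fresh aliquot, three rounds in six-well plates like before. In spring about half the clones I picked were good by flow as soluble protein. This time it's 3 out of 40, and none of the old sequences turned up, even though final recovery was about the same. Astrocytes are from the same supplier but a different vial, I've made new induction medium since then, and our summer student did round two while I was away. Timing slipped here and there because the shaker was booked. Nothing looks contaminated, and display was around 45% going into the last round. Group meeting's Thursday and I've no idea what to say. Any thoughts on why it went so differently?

My best guess is that the good clones were lost in an early bottleneck, and sticky or weak binders took over. Recovery wouldn't reveal that, because yeast avidity lets poor binders hold on. Different sequences alone are unsurprising from a large synthetic library, so the drop in hit rate is what needs explaining.

Too few yeast carried forward, altered washing or poor early induction could each do it. Your 45% display is workable, but says nothing about rounds one and two. Next on my list is the astrocyte vial, since donor and passage can change the surface. If the delays left the astrocytes growing longer, extra deposited matrix might also have favored matrix binders, which can pan well but fail by flow. Nothing here singles out the student.

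Before Thursday, stain the current astrocytes with two or three spring proteins. If they fail, suspect the cells and try the old lot. Also induce a spring yeast clone in the new medium, remaking it if display is poor. Then pan saved outputs from each round on astrocytes, cell-free coated wells and astrocyte wells decellularized without enzymes to see where background took over.

If those checks implicate the selection, restart from the last good pool, carrying at least ten times the recovered diversity, depleting on coated wells and fixing the induction time. Otherwise, or if no pool is good, restart from the library on validated cells. If matrix binding is high, deplete on decellularized wells in every round, since the coating alone lacks most matrix antigens.

At the meeting, I'd say that the hit rate fell from about 50% to 8%, the cause is still open, and these checks should narrow it down. You also have three new binders.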